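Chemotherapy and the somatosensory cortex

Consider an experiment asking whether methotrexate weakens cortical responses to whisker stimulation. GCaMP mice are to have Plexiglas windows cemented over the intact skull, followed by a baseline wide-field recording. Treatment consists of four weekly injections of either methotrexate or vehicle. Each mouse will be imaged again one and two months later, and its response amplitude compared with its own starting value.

A within-mouse comparison is sound as long as the view of the cortex stays comparable, so ask whether the treatment acts on the window itself. That concern arises with whole-brain X-rays, which pass through the implant and, on anecdotal evidence, can reduce the optical quality of a cemented Plexiglas window. In that setting, one implants after treatment or tests irradiated windows beforehand.

Here the entire treatment is given by injection. No window receives radiation, and the vehicle group experiences the same ordinary clouding with time. Postponing surgery would sacrifice a useful baseline to avoid an exposure that never occurs.

Randomize age-matched mice to drug or vehicle, and implant both groups on the same schedule. Allow surgical recovery and a week of acclimation before awake recording. Hold illumination and camera settings constant, and inspect the windows as in any chronic preparation. At each follow-up, calculate every animal's change from baseline and compare those changes between groups. The conventional order is right for this experiment, so implant first and proceed as planned.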